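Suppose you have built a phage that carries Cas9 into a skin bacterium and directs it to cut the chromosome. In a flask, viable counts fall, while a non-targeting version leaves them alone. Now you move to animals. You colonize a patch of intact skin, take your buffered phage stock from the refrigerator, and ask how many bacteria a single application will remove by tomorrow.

Before you apply it, think about two clocks. Your droplet will be dry in around fifteen minutes. Your payload needs hours, because the bacterium itself has to make the nuclease and guide. Drying probably stalls that work, so waiting for adsorption may not be enough. You can see no killing at an MOI of 500.

So keep the site wet with a hydrogel. Use a sterile one that has no antimicrobials and spares both phage and bacteria. Multiply the CFU on the patch by your MOI, put that many particles in 10 µL, and fold them into about 40 µL of gel. Coat the whole patch and leave it wet. Time how long it stays that way, and add gel or a non-absorbent cover to all groups if it dries too soon.

Measure the drop in mean log₁₀ CFU relative to non-targeting phage in identical gel. This advice rests on narrow evidence, and gel may also simply hold phage in place. Include both phages in buffer to see whether it helps in your system.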